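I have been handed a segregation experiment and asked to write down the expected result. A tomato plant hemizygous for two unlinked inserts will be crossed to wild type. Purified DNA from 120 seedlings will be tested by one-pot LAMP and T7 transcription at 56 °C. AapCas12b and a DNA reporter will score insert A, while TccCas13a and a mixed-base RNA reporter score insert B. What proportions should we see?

Genetics predicts a quarter each of A only, B only, both and neither. But I will be counting colours, generated side by side by enzymes that are trusted to ignore each other's substrates. When that trust fails in one direction, a single-positive class slides into the double-positive class.

AapCas12b, once activated, can cleave mixed-base RNA. If it does so strongly here, I should see no A-only seedlings, about half with both signals, and the other two quarters unchanged. We might invent a biological reason why A cannot survive without B. Other labs have had differing outcomes with this enzyme pair, so I cannot say in advance which pattern we will get.

A control will tell me before we use any seedlings. I will run plenty of A target alone in the complete mixture, next to a no-target reaction. If the B channel remains at baseline, my prediction is four equal classes. If it climbs, even without Cas13a, the reporter must change. AapCas12b spares poly(U), so I would score B with HheCas13a and 1 µM poly(U), keeping TccCas13a for an internal control at most. I would first establish that HheCas13a gives a usable one-pot signal, then confirm the calls on A alone, B alone, both and neither.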